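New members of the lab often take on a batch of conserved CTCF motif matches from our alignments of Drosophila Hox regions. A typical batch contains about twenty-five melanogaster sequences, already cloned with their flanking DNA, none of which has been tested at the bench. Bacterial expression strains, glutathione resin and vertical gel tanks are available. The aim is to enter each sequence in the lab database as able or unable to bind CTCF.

1. Fuse the complete CTCF coding sequence to GST and express it in E. coli. This is the most important choice in the procedure. Although the eleven zinc fingers recognise the motif, on their own they can leave genuine sites unshifted. Bacteria make enough active full-length protein, so fear of degradation is no reason to truncate it.

2. Inspect the purified fusion by SDS-PAGE, because the screen depends on its being whole. Its calculated mass is close to 120 kDa. Address breakdown with standard remedies such as cooler induction.

3. Treat a fingers-only fusion as an optional extra. It can separate singly and doubly occupied probes when motifs lie close together. Evidence on the sites it misses is only qualitative, and either lost contacts or poor folding could be responsible. To compare constructs fairly, use equal molarity: pmol = ng ÷ kDa, so 200 ng of the full-length fusion is about 1.7 pmol.

4. Combine 0.2 µg of protein, as a starting amount, with a labelled 150–250 bp probe. Use PBS (pH 7.4) containing 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). Allow 15 minutes at room temperature. Zinc supports finger folding, and the competitor reduces nonspecific binding.

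5. Electrophorese in TAE at 4°C and 12 V/cm for three hours. Use 3.5% native polyacrylamide so that the bulky complexes can migrate.

6. Run GST alone, an unrelated probe and a known site. These check for tag effects, indiscriminate binding and protein activity, respectively.

7. Enter "unable to bind" only after a full-length titration shifts the known site and leaves the candidate free throughout. Failure with the fingers settles nothing. With clean controls, a shift by the full-length protein alone is sufficient for "able to bind". Mutate the motif if specificity is questionable.

8. Leave occupancy in the fly unassigned until it is tested by chromatin immunoprecipitation, since even strong matches that shift may show little enrichment in cells.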